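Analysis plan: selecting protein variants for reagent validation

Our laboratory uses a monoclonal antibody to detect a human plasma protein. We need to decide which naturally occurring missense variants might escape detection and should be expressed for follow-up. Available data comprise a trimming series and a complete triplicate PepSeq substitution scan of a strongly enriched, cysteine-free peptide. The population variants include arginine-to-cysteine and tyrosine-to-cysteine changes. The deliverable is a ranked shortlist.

Variants will not be ranked directly by loss of Z. A lone cysteine tends to reduce PepSeq enrichment even at distant flanking sites, so that ranking could fill the shortlist with proteins the antibody detects normally. No gain from dimer formation will be assumed.

We will first calculate R = mean variant Z / mean wild-type Z. The median R for cysteine substitutions outside the trimmed epitope will be the reference for each cysteine variant. The remaining flanking ratios will define the range due to context, which may be broad in both directions with no amino acid trend.

Top priority will go to variants that lose binding at critical positions within the epitope, defined by mean Z below 5 for at least 12 of 19 substitutions. Flanking cysteine variants near their reference, and other flanking variants within the context range, will receive low priority.

Evidence for the cysteine effect is narrow and does not extend to folded proteins. Any claim of reduced affinity will therefore require an independent measurement, such as surface plasmon resonance.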